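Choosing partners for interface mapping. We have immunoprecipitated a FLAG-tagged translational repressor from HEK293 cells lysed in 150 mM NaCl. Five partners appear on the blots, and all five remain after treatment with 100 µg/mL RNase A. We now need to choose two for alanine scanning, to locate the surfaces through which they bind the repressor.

Before ordering mutants, repeat the digestion at higher salt. Tightly packed mRNA-protein particles can shield their RNA at 150 mM, so you could spend months mapping an interface that does not exist.

1. Adjust pairs of lysate aliquots to 150, 450 and 600 mM NaCl. Salt must loosen the particles while the enzyme is present.
2. Give one tube per pair 100 µg/mL RNase A and the other buffer, which reveals losses caused by salt alone.
3. Try 30 minutes at 25 °C. Measure surviving RNA, because this timing is unvalidated and salt affects the enzyme.
4. Immunoprecipitate, wash identically and blot, in about four independent experiments.
5. Divide partner/bait with RNase by partner/bait without it at each concentration. Favor the highest salt at which the control keeps the partner, since shielding is least likely there.
6. Set aside partners whose ratio falls, because they depend on RNA. Choose among those staying near one, preferably where another partner was released in the same tube. Even these may bind through an intermediate protein.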